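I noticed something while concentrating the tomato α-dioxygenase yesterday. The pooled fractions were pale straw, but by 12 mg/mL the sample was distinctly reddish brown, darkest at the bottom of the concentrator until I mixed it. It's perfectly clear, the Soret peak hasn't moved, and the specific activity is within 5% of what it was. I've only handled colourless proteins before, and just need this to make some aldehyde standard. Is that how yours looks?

Yes, that's how a concentrated heme protein should look. The heme appears straw coloured when dilute and reddish brown at 12 mg/mL, and the darker bottom layer was just the concentration gradient that forms during spinning. With a clear solution, an unchanged Soret peak and the same specific activity, nothing is wrong.

Go ahead and make your standard. Dilute the enzyme into well-aerated buffer with your fatty acid, leaving out reductants so that the hydroperoxide can break down to the aldehyde one carbon shorter. Extract with hexane, avoid evaporating to dryness, and store it cold in sealed glass under nitrogen. Snap-freeze spare enzyme in small aliquots with about 10% glycerol.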